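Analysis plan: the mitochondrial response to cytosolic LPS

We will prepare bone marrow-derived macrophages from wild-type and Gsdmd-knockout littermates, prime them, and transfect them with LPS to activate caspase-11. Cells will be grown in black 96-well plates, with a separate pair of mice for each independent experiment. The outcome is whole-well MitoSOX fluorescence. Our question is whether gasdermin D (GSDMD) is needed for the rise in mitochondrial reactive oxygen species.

The natural first analysis is a t-test between stimulated genotypes. We will not rely on it, because pyroptotic rupture selectively removes wild-type cells from the measurement and could erase a real difference. An early reading might precede the response, while restricting analysis to dye-negative cells would exclude those with active pores.

**Design.** Each genotype will be mock-transfected or LPS-transfected, with or without 5 mM glycine. Glycine suppresses rupture but preserves the pore activity we want to study. It will be added one hour before transfection and maintained through all medium changes, staining, washing and reading.

**Condition for interpretation.** Glycine must reduce wild-type lactate dehydrogenase (LDH) release to approximately the knockout level. We will collect supernatants before staining and calculate 100 × (sample − unstimulated)/(fully lysed − unstimulated). Evidence for this design is narrow, so protection after LPS transfection will be verified in a pilot. We will begin at six hours and shorten the incubation or transfect less LPS if release differs. SYTOX crosses pores and will not serve as a substitute.

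**Measurement and test.** Cells will receive 2 µM MitoSOX for 30 minutes at 37°C, followed by a gentle wash and reading in imaging buffer at 510/580 nm. Blank-subtracted values will be divided by the mock value for the matching genotype and glycine condition. The primary test is the genotype-by-glycine interaction in a two-way ANOVA, with independent experiments as replicates.

**Controls.** We will verify comparable cell counts, no baseline shift from glycine, and suppression by 20 µM MitoTEMPO added one hour before transfection. We will also image for nuclear fluorescence, because unruptured cells can be permeable and their mitochondria depolarized.

**Conclusions.** Higher wild-type signal emerging with glycine will support a masked GSDMD contribution. Similar signals with matched lysis will count against a large effect at that endpoint. We will not claim direct mitochondrial damage, or assume that glycine corrects apoptosis or detachment.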